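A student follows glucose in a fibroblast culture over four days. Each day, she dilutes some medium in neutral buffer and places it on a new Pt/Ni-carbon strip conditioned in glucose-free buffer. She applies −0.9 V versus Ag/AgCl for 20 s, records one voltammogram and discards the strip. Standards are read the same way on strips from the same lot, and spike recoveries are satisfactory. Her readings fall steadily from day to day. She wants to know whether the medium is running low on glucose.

**What would hastily blaming the electrode get wrong?** It would dismiss a real decline. Every reading uses a new strip, so no product remains from earlier samples.

**When would that suspicion be justified?** It applies when one Pt/Ni electrode scans glucose repeatedly. Gluconate probably accumulates on oxidized nickel, and a hold near −0.2 V for 60 s is then needed between scans, in addition to the −0.9 V pulse.

**How should she proceed?** She should add no cleaning step, convert her readings with the calibration, correct for dilution and report that glucose is falling.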